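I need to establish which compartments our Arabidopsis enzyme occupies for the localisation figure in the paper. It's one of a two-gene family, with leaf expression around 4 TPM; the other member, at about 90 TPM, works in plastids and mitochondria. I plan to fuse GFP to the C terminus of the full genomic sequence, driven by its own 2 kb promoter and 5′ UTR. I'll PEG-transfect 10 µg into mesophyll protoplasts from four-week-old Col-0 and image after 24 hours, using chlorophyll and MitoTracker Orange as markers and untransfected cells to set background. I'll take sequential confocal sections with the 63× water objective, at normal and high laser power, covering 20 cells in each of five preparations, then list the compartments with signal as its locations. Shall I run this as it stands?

Your list will be read as complete, so the design needs to reveal every substantial pool as well as avoid false ones. Confusion with the abundant family member is not a concern, because only your enzyme carries GFP. Sequential imaging and untransfected controls deal reasonably with bleed-through, and a hundred cells across five preparations is ample for a visible pattern.

Expression level cuts both ways. Too much can saturate import and leave misleading cytosolic signal, which is the reason for using the native promoter. Too little leaves real locations below background. Transfection delivers many plasmid copies and may lift expression considerably, but at 4 TPM I would worry more about detection. If your enzyme is dual targeted like its relative, a small amount concentrated in mitochondria could be visible while a similar amount spread through the much larger, autofluorescent chloroplasts is missed. You could then get a clean, reproducible and incomplete answer.

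Would high laser power solve that? It helps when photon counts are limiting, but it also raises autofluorescence and bleaches GFP, so it cannot be relied on to uncover a faint plastid pool. More cells would share the same limitation. A brighter version of the same fusion would test it directly, although any location seen only in that version would show a capacity for targeting, without proving residence at native levels.

The tag position preserves N-terminal plastid and mitochondrial signals, and the genomic sequence with its own UTR preserves alternative starts and splicing. It would mask a C-terminal peroxisomal or ER retention signal, though. Nothing you describe indicates one, so that warrants a look at the sequence before any extra cloning.

I would not run it quite as it stands. I am fairly confident that it could not support an exhaustive list, although a hidden pool is only a risk. Check the C terminus for a targeting motif, moving GFP internally if there is one, and run your native construct alongside a UBQ10 or 35S version that retains the same 5′ UTR, reporting separately any compartment seen only with the stronger promoter.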